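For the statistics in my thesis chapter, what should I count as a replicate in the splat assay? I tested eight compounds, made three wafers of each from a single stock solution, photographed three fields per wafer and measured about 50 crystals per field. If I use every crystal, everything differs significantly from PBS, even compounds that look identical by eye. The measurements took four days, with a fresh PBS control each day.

Count the wafer as your replicate, giving n = 3 per compound. Crystals and fields within a wafer share one splat and annealing history, so treating 450 crystals as independent makes trivial differences significant. Average the crystal sizes within each field, then average the three fields to get one value per wafer.

Analyze the logarithms of those values with compound and day as factors, followed by Dunnett's comparisons against PBS. For the figure, show each wafer as a percentage of that day's control, with the estimated effect and its 95% confidence interval. Don't test against a fixed 100%, which ignores the control's own variation. If all of a compound's wafers were run on one day with a single PBS wafer, that comparison rests heavily on that control and will be imprecise.

Because each compound came from one stock, these are technical replicates, and your methods should say so. You could write, "Three wafers were prepared from a single stock solution per compound, and the wafer mean was the unit of analysis."

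That is reasonable for a screen. For the two or three compounds your conclusions depend on, I'd repeat with freshly weighed stocks on three separate days, each alongside PBS, and count preparations as n. Describe the nonsignificant ones as showing no detectable activity, since three wafers can miss a modest effect.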